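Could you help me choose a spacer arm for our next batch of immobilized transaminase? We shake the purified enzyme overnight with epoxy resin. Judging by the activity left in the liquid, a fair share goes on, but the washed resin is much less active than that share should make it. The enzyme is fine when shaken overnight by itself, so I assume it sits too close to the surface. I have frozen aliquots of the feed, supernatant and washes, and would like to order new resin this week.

Hold the order until you know how much enzyme is on the resin. Shaking with resin can inactivate enzyme that never attaches, however stable it is alone. Your calculation counts that loss as binding, which could make the attached enzyme look about half as effective as it is.

First, assay protein in your aliquots, using buffer shaken with resin as the blank. Subtract the total milligrams in supernatant and washes from those in the feed. Provided nothing precipitated, this is the bound mass, and dividing it by the feed mass gives your yield.

Next, multiply the bound mass by the feed's original units per milligram. Divide the resin's measured activity by that product to get effectiveness.

Then decide. If effectiveness remains poor, a spacer is reasonable to test. If it is acceptable and the unbound enzyme's units per milligram fell beyond replicate error, work on loading conditions first. Try slower shaking, but judge by activity per gram of resin, since faster mixing may still give the better catalyst. Too few systems have been examined to predict which outcome you will get.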